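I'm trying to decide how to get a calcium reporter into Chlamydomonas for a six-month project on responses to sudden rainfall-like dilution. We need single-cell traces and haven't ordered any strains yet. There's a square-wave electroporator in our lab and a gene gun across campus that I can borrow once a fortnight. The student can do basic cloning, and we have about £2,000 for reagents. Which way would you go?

I'd use a genetically encoded reporter in a walled strain, starting with a request for an existing line. Dye loading by gene gun works for hypo-osmotic responses, but cells are best imaged the same day, so you'd get only about twelve experimental days.

Write this week to Matteo Ballottari's group in Verona, who have Chlamydomonas lines expressing the ratiometric sensor YC3.6. Ask for the cytosolic line, its parent and the plasmid, and check that your microscope can record CFP and YFP emission with roughly 440 nm excitation. Ask whether the line is walled, since wall-deficient cells can fail to spike on dilution. The reason is uncertain and it may not hold for every strain, so test any such line early beside dye-loaded walled cells. If it stays flat, use 120 mM NaCl to check that the reporter works.

Meanwhile, prepare to electroporate your own as insurance. Use a codon-optimised, intron-containing construct in a walled wild type such as CC-1021 or CC-125. UVM4 and UVM11 silence transgenes less, but are wall-deficient. Start with a walled-cell protocol for your electroporator and 0.5 to 1 µg of linearised DNA, recover overnight in dim light, and select on 10 µg/ml paromomycin if that matches the marker. Screen 100 to 200 colonies and keep three bright lines. Allow two to three months and roughly half your budget, more if you need gene synthesis.

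If you have no usable line by week eight, switch to the gun, loading a walled strain with 10 kDa Oregon Green BAPTA dextran plus Texas Red dextran as a reference. Spikes are small with these dyes, so set the threshold about 3% above the baseline ratio. Only a small fraction of cells will load, so do several shots per visit. This becomes the first choice if you need flagellar signals or want to compare several mutants. Skip AM ester dyes, which load poorly.

While you wait, have the student practise perfusing cells stuck to 0.01% poly-L-lysine coverslips, aiming for exchange within a few seconds and three to five frames per second. Switch to nearly pure water, as twofold dilution is unlikely to trigger spikes. Keep calcium at about 0.3 mM in both medium and diluent, because the response depends on external calcium and pure water would change two things at once.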